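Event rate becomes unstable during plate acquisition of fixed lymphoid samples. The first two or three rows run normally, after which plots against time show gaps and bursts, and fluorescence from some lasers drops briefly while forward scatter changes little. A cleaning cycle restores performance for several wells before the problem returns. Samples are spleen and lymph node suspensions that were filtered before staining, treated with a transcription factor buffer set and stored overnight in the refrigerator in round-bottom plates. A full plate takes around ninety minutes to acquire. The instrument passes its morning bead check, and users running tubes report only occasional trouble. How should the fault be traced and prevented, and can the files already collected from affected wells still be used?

The likeliest fault is repeated partial clogging by cell clumps. Fixed, permeabilized cells aggregate overnight, after your only filtration, and settle further during the run. An obstruction disturbs transit time between lasers, so delayed signals drop while forward scatter, measured at the trigger laser, holds up.

To trace it, rerun some affected samples from tubes, both with and without fresh filtration, and run a full plate of beads on the cleaned instrument. Then work through these causes:

1. If filtration cures it and beads run steadily, blame aggregates. Resuspend and pass samples through a 30 to 40 µm mesh plate just before acquisition, in buffer containing 2 mM EDTA. Aim for 2 to 5 million cells per mL, and loosen pellets thoroughly before adding fixative.
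2. If filtered samples fail only late in the run, suspect settling or accumulated residue. Reversing the well order confirms that elapsed time matters. Enable mixing before each well, resuspend with a multichannel every two rows, and insert cleaning wells followed by water.
3. If beads also fail, suspect air or the plate sampler. Check probe height, dead volume and fittings, and purge the sheath filter. If it persists, have the probe, syringe and valve serviced, and use tubes meanwhile.

Many existing files should be usable. Plot one channel from each laser against time and keep only stretches with stable rate and fluorescence, either manually or with PeacoQC or flowAI followed by visual inspection. Apply the same rules to every file, and check that retained populations sit where they do in unaffected wells. Exclude wells that are shifted throughout or have too few target events left, remembering that 100 events gives about 10% counting error.

Frequencies usually survive this cleanup, intensities need more caution, and volume-based counts from affected wells are unreliable. If groups were arranged by row, check that the fault has not created an apparent treatment effect, and spread them across the next plate.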